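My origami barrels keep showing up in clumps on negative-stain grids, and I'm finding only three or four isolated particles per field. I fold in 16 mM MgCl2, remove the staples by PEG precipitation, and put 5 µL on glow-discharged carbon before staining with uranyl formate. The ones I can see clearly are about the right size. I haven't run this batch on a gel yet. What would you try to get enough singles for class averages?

I would first suspect the PEG step, since incompletely dissolved pellets and leftover PEG commonly cause clumps. Before making more grids, run the purified sample beside some unpurified fold on a 1.5 to 2% agarose gel in 0.5× TBE with 11 mM MgCl2, at about 70 V for two hours in an ice bath. The result tells you which fix to use.

1. If only the purified sample smears or stays in the well, resuspension is the problem. Dilute it to about 10 to 20 nM in Tris buffer with 10 mM MgCl2 and shake at 30 °C for several hours or overnight. Next time, remove every drop of supernatant, using a second brief spin, and don't let the pellet dry.

2. If both lanes show a ladder or a bright well, the barrels are sticking together during folding. Rim-to-rim chains on your existing images point to blunt-end stacking, which you can fix with overhangs of four or five thymines, or test quickly by omitting the end staples. Shapeless clumps call for a magnesium screen from 10 to 18 mM and a shorter anneal, since finished barrels may associate while kept warm in the folding mix. Try a few hours spent only in the range where they fold, then cool quickly to 4 °C, and check that they are still complete.

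3. If both lanes show a sharp monomer band, the clumps are probably forming on the grid. Use grids within about 20 minutes of glow discharge, apply 2 to 5 nM sample for a minute, blot, touch to one drop of stain, then stain on a second for 30 to 40 seconds. Use fresh, filtered 2% uranyl formate, and don't let the grid dry between steps.

Whatever the cause, spin the sample at about 10,000 g for five minutes and take from the top to leave large aggregates behind.

If clumps persist, cut out the monomer band, recover it through a gel extraction spin filter, and adsorb for three to five minutes because it will be dilute. Keep your current images too, as a few hundred singles can give useful first class averages.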